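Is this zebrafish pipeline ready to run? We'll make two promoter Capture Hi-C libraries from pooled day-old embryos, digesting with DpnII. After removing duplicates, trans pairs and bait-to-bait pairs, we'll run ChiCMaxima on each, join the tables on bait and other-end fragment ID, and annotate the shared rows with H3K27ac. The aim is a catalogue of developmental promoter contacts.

**Best answer:** Look at the join, which asks two noisy estimates of a location to be equal. With sparse counts, repeat measurements of one peak tend to land near each other, and an equality test scores a near miss just as it scores a complete absence.

Your estimates are the other-end fragments. A loop called one fragment over in the second library would vanish before annotation, leaving a small catalogue and the impression of poor libraries.

This can happen with good promoter capture replicates. Exact agreement runs from below 10% with ChiCMaxima to around 50% with GOTHiC, whose calls can nevertheless overlap active chromatin least. Labs report mixed results, and I wouldn't assume those rates in zebrafish, so test it before fixing the rule.

Plot how far each call lies from the closest call for the same bait in the other replicate. An excess at short distances would support replacing the join with a distance allowance. Begin at 20 kb, which can also work with four-base cutters, and adjust to your plot. Retain calls that have a partner within that distance, and give both agreement rates with denominators. Then annotate them as contacted regions, because 20 kb can cover several enhancers.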